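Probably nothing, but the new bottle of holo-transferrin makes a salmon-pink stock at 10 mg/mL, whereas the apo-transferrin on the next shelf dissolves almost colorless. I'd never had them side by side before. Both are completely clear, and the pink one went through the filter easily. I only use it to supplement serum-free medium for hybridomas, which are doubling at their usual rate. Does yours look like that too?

That's exactly how they should look. Holo-transferrin is salmon-pink because iron bound at its two sites absorbs blue-green light, peaking near 465 nm. Apo-transferrin has empty sites, so it is nearly colorless.

With a clear stock that filters easily and hybridomas doubling normally, you can carry on at your usual concentration. The color is also a handy way to tell the two apart if a tube loses its label.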